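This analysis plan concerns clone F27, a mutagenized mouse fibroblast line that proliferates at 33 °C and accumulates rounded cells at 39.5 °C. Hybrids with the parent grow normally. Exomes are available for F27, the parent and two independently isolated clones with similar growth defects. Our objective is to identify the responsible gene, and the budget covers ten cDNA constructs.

Phenotyping will precede ranking. We will stain DNA, tubulin and actin after 24 hours at each temperature to identify the failing stage.

Eligible variants will be homozygous or hemizygous and absent from the parent. Nonsense, frameshift and canonical splice alleles at any position will qualify alongside missense changes and in-frame indels. Neither dispensability at 37 °C nor the existence of paralogs will lower a rank. A conventional search for unstable essential proteins would overlook a gene whose complete loss matters only in the heat.

Genes will be ordered by involvement in the affected or adjacent processes, with promotion for hits in the other clones. Annotation will count less if the arrest is nonspecific. Strong matches will receive constructs first. Because the relative frequency of the mechanisms is unknown, remaining constructs will be divided between conserved missense alleles of essential genes and disruptive alleles of any gene.

Validation will require rescue by wild-type cDNA only, followed by immunoblotting at 33 °C. Parental knockouts recovered at 33 °C will be assayed at 33, 37 and 39.5 °C, with and without re-expression.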